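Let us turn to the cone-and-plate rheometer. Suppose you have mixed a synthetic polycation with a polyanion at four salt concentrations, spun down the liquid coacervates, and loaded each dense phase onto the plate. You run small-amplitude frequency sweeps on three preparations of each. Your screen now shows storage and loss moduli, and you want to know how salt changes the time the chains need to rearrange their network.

Fit both moduli to two Maxwell modes, and take the longer relaxation time as your answer. Here are the equations:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

Each mode has a viscosity η and a time τ. We interpret the fast mode, numbered zero, as chains changing shape, and the slow mode, numbered one, as the network rearranging. Those identities come from theory, since the rheometer cannot see molecules.

Why not just invert the frequency where the curves cross? Try putting equal viscosities into the equations, with times of 0.1 and 1 second. You get one tidy crossing, whose inverse is about 0.12 seconds. You have missed the network time eightfold! The crossing favors the fast mode whenever η₀/η₁ passes roughly a quarter, whatever the instrument. If salt changes that ratio, even the order of your samples can come out wrong.

So work in radians per second, and fit the two curves at once with one set of nonnegative parameters. Minimize logarithmic residuals, and restart from several guesses. You can do this even if the curves never cross.

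Next, ask whether something simpler will do, judging by the residuals and an information criterion. A fast time that you cannot distinguish from zero should be set to zero, and if one mode is enough, use one.

Then bootstrap over your preparations to get error bars. Does 1/τ₁ sit within your sweep? If it falls below, or τ₁ is loosely determined, go back and measure more slowly. Make sure that the summed viscosities match the low-frequency G″/ω and, approximately, an independent bead-tracking value. You should also find that salt shortens τ₁.

Finally, report τ₁ with τ₀ and η₀/η₁, and rank only those samples that differ beyond their uncertainty. If a sample gels, ages rapidly or shows a power-law spectrum, there may be no single time to report.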